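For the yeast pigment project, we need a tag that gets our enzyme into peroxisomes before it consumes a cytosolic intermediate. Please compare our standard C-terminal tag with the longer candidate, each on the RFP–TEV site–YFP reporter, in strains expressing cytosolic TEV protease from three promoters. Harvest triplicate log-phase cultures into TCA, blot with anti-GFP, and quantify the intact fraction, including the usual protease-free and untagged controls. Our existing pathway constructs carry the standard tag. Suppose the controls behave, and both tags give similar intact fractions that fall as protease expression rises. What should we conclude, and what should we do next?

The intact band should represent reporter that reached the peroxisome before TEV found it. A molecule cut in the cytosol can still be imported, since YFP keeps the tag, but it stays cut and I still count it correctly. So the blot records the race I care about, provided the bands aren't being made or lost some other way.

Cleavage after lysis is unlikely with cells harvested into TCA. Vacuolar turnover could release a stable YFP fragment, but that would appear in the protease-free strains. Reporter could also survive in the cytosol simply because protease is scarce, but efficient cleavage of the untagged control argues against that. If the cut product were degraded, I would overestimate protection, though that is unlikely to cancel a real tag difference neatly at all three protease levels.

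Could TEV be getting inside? It has no targeting signal, but peroxisomes can import folded complexes, so it might ride in on the reporter. Even rare entry could matter, because one trapped enzyme can cut many concentrated substrate molecules. The intact fraction would still fall as protease rose, and my controls would still behave. A faster tag could therefore lose its advantage on the blot after winning the race. This is only a possibility, but it leaves the tie inconclusive.

What would distinguish cutting before import from cutting afterwards? The band sizes are identical, but the RFP ends up in different places. Early cleavage strands it in the cytosol, whereas late cleavage leaves it enclosed.

Before choosing a tag, I'll examine the same strains by live confocal microscopy with identical, unsaturated settings. Using YFP to outline peroxisomes, I'll divide their RFP brightness by the cytosol's, at a shared protease level that leaves signal in both. Provided peroxisome abundance is similar, the higher ratio indicates faster import, and I'll use that tag.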